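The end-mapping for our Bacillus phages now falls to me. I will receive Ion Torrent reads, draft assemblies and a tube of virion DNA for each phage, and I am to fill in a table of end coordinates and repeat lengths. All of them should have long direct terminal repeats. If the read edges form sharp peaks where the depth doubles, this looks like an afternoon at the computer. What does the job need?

It needs bench work too. With this kind of phage and data, a sharp peak can sit about 75 bp inside the real end and make the repeat look shorter than it is. Agreement with the depth change or with other isolates does not rule that out, so the tubes are what will give me exact coordinates.

At the computer, I will check for reads bridging the contig ends and match the doubled region to the strongest 5′ and 3′ edges. Then I will design two outward-facing primers within each repeat, 150–250 bp from those edges, for run-off Sanger sequencing straight from virion DNA.

I am looking for a roughly halved signal and the untemplated A that Taq adds on leaving the template. The base before that A is my terminus. If neither shows, I will walk further with another primer or mark the end unresolved.

For now I will label the lengths as likely minimums, order primers for both ends of every phage, and complete the table from the traces.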